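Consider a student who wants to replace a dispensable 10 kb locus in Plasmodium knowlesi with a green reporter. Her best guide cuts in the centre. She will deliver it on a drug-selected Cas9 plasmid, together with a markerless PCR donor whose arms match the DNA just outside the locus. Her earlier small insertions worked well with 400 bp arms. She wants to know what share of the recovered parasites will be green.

Each arm lies 5 kb from the cut, which makes arm length decisive. Beside a cut, 400 and 800 bp perform similarly. At this distance, expect roughly 15% and 50% edited parasites, respectively. She should therefore use at least 800 bp before considering a second guide. The collapse familiar from other organisms is probably avoided because Plasmodium lacks canonical end joining, leaving donor repair as the main way to survive cutting. These estimates are provisional and stop at 5 kb, so she should count green parasites after recovery before cloning.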